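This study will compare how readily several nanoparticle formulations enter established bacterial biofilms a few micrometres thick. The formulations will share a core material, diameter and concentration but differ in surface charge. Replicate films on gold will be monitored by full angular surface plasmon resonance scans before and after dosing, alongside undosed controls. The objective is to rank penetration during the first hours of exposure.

The primary endpoint will be ΔR = R(t) − R(t₀), less the control's change, where R is the locally fitted minimum reflectivity and t₀ is dosing time. Scans will not be individually rescaled. Sustained increases exceeding replicate variation, consistent with basal scattering, will be ranked by magnitude and speed.

Resonance angle will provide only late support, because loosening can lower it for around eight hours regardless of penetration. Waveguide features can vanish and will not determine rankings. Since validation is limited and restructuring also increases R, confocal imaging will verify particle depth.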